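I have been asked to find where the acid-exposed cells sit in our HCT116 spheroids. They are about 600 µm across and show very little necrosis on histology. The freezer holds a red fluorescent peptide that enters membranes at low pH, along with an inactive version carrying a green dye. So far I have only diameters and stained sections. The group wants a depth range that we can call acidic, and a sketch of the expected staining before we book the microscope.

My first sketch would fade toward the center, since a membrane-binding peptide ought to penetrate poorly. But that leaves out retention. Inserted pH-low insertion peptide (pHLIP) probably stays put, so even partial insertion adds up over a day and outweighs limited delivery. I should draw the core much brighter than the rim.

The outer 50 µm should be moderately bright with either peptide, which suggests adsorption. At roughly 50-100 µm I expect a trough, where there is less adsorption and too little acid for much insertion. Beyond that, only the active peptide should climb.

Here is what I need to do:

1. I will incubate intact spheroids with 2 µM fluorescent pHLIP variant 3 for 24 hours, and treat a parallel set with the non-inserting control, K-pHLIP.
2. I will wash them, fix them in 4% paraformaldehyde, and cut 5 µm cryosections through the equator, since an off-center cut could miss the core.
3. I will subtract background and plot intensity against depth in 20 µm bins to resolve the trough.
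4. Because my dyes differ, I will calculate S(d) = P(d) − K(d) × P(rim)/K(rim), with P the probe intensity, K the control intensity, and d the depth.
5. I will call the tissue acidic where the probe rises past the trough and the control does not, taking the boundary from my own curves.

The evidence for this shape comes from a single colorectal line, so I must confirm that only the active peptide lights up our cores. If they are dim, I will vary incubation time and spheroid size to separate poor delivery from weak acidification. I would not carry the sketch over to short incubations, other variants, or small or necrotic spheroids. My report will give a depth range, since actual pH values would need independent calibration.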